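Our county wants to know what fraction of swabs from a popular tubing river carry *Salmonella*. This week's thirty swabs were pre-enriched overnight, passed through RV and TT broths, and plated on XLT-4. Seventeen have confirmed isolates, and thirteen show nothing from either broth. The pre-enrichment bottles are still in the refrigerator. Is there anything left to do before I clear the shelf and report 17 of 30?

Keep those bottles. Both broths can miss river *Salmonella* that is still culturable in the pre-enrichment, so your thirteen are not yet negatives. Streak each of their pre-enrichments directly onto XLT-4 today at BSL-2, incubate at 37°C, and read at 24 and 48 hours. Add every sample with a confirmed isolate to your seventeen, and report the remainder as "not detected." Evidence on the size of the gain is thin, so note how many you recover. Next time, streak when you inoculate the broths, because cells may be lost during storage.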